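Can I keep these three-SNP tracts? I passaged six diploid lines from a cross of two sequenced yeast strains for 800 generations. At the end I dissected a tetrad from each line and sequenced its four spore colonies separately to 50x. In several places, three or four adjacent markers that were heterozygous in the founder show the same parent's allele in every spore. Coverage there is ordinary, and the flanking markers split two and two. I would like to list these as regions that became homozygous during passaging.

Yes, keep them. Tracts this small are doubtful when they are inferred from reads of the diploid itself. There the caller has to decide whether a second allele is present, and a shared alignment error can hide that allele at several neighboring sites. With that kind of data, you would normally require ten SNPs and test the threshold against tetrads.

Your genotypes already come from the four haploid products. Each carries a single allele at each site, which is much easier to call, and each was sequenced separately. Had the diploid remained heterozygous, you would expect 2:2 segregation, or occasionally 3:1 after meiotic conversion. You have 4:0 with properly segregating flanks, which is exactly the evidence one would ask for to confirm a short tract. A ten-marker minimum would only discard supported observations.

Go ahead and list each region with its coordinates, retained parent, SNP count and segregation pattern. Use the outermost 4:0 markers for its minimum extent and the nearest 2:2 markers for its maximum.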